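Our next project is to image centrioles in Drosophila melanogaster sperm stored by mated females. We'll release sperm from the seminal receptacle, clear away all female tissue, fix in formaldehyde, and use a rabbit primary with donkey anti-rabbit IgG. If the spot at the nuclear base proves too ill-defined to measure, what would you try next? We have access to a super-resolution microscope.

Haze from the female tract would be most people's first thought, but you are removing that tissue. What remains untested is whether the whole spot represents your target. A probe binding on its own next to a real signal distorts the outline, and better optics cannot say which part is real.

In methanol-fixed mature sperm from males, most donkey and goat IgG secondaries label this very region without primary, only partly overlapping the centriole. The cause is unknown, and with stored sperm and formaldehyde it is only a suspicion. If it carries over, you could overestimate centriole size.

So first apply the secondary alone to identically prepared stored sperm, at identical settings. Immature testis cells won't do, as they can look clean anyway. If the nuclear base lights up, replace the whole IgG secondary with a VHH nanobody or chicken IgY, which look clean on limited evidence, and repeat the control. Move to super-resolution once that slide and a matched nonimmune rabbit IgG slide are both blank.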